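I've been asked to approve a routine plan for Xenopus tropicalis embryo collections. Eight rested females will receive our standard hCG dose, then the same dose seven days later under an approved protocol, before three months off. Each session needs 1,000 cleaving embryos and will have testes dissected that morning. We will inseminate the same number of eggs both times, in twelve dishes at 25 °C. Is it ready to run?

Most people would ask whether the sperm will last the week, but each session gets fresh testes.

What catches my eye is that a quota set for a rested source is being carried over to a recently used one. Useful output is the number of units multiplied by the fraction that function, and reuse needn't affect both alike. A full-sized harvest can therefore hide a shortage.

Our units are eggs, and the fraction is cleavage. In Xenopus laevis, females re-induced after seven days lay about as many eggs as before, but cleavage is best budgeted at two-thirds of its earlier level. The drop is less well established than the unchanged yield, and its cause is unknown. For tropicalis I can only suspect either result. If both carry over, twelve normal-looking dishes would give roughly 650 embryos.

The plan needs amending. In week one I'll record each female's egg count and cleavage in about 200 eggs. For week two I'll provisionally prepare eighteen dishes and 1.5 times the eggs, keep clutches separate, and score early enough to fertilise more. I'll also include rested females with the same sperm that day, which should distinguish a re-induction effect from a bad morning. After several cycles, I'll replace the borrowed two-thirds with our own ratio of mean second-session to mean first-session cleavage.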